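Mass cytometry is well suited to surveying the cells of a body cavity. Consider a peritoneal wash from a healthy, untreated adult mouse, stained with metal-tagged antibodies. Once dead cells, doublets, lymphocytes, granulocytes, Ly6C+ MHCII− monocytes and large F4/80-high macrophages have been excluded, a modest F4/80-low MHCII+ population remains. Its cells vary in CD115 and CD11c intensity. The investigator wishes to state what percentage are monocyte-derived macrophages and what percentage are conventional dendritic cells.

The customary rule treats CD115, the CSF1 receptor, as proof of macrophage identity, but it misclassifies some of the cells that also express CD11c. These double positives are a blend of macrophages and apparent dendritic cells, whichever instrument detects them. CD64 offers no resolution, and CD206 offers only a partial one.

The informative marker is RELMα, which lies inside the monocyte-derived cells. Label surface antigens on chilled cells, fix and permeabilize them, and apply metal-tagged anti-RELMα. A parallel sample lacking just this antibody establishes background. CD115+ CD11c− cells serve as a positive reference, and CD115− dendritic cells as a negative one.

Count RELMα+ double positives with the CD115+ CD11c− macrophages, and RELMα− double positives with the CD115− CD11c+ dendritic cells. An exception applies to those retaining Ly6C, which probably descend from monocytes. Divide each total by the parent count, animal by animal.

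The evidence is modest and confined to steady state. Inflammation brings in RELMα− monocytes, and type 2 cytokines induce the protein, so other conditions call for fresh tests of CCR2 or Flt3L dependence.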